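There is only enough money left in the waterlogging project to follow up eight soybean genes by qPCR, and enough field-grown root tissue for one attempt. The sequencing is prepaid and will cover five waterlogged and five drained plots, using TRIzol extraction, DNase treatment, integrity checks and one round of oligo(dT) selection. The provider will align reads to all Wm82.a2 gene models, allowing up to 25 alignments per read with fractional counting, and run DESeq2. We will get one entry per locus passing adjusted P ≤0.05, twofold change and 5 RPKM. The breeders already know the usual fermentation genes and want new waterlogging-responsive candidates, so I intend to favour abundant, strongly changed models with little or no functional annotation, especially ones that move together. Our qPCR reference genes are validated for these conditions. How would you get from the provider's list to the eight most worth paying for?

Abundant, poorly annotated models that move together are just what leftover ribosomal RNA could look like in this pipeline. One round of oligo(dT) selection leaves some behind, and the amount need not be equal in your two treatments. Oxygen-starved roots may contain less polyadenylated message relative to total RNA, so ribosomal and mitochondrial sequences could take a larger share of every waterlogged library.

Those reads need somewhere to align. Any Wm82.a2 models overlapping ribosomal repeats or organellar insertions can collect them, and such models are likely to lack a useful annotation. Allowing 25 alignments then spreads one pool of reads across several loci, making them rise and fall together. Fractional counting divides the signal, but the source is so abundant that each share could easily exceed 5 RPKM. I can't say this will happen, but if it does, your ranking would put these entries near the top.

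Five plots per treatment and DESeq2 protect you against random variation, but a shift that follows treatment would pass. DNase makes genomic DNA an unlikely explanation, and the integrity checks should catch badly decayed roots, but neither addresses intact ribosomal RNA. Even qPCR with your validated references could appear to confirm the result in randomly primed cDNA, because ribosomal RNA really may have risen relative to messenger RNA.

Soybean's duplicated genome creates a milder version of the problem. A responsive gene can lend reads to its unresponsive copy, so two apparent discoveries may be one, or an obscure fragment may be echoing a fermentation gene the breeders already know.

Both risks can be screened without spending tissue or money. Before ranking, download the transcript sequences for the listed models and search them against ribosomal RNA and the soybean mitochondrial and chloroplast genomes, dropping those with substantial, near-identical matches. Then search the survivors against all soybean transcripts, treating near-identical copies as one candidate and discarding echoes of the known fermentation genes. From what remains, take the eight with the strongest, best-supported changes and enough distinctive sequence for specific primers. Use abundance only to ensure easy detection, and give no extra credit for moving together.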